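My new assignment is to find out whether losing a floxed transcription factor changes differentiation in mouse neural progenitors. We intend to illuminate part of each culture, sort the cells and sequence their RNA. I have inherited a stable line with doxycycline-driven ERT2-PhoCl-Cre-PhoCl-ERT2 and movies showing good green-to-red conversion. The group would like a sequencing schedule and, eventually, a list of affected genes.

Rebuilding the recombinase comes first. I want intact Cre at the free N-terminus, then a single PhoCl, then two ERT2 domains in tandem. That lets one cleavage detach everything holding Cre in the cytoplasm. The inherited arrangement needs two, and it can photoconvert in stable cells without recombining. I could end up sequencing undeleted cells and declaring the factor irrelevant.

The replacement will leak somewhat, putting knockouts among my dark controls and shrinking any expression differences. I will keep induction low and short, testing around 2-10 nM doxycycline for 24 hours. Violet illumination must follow washout promptly, since the protein lasts only about a day.

My pilot will include a loxP reporter and all four combinations of light and doxycycline. I will read it on day five or six, because a next-day reading can hide leak, and check the target deletion by PCR.

The case against the old layout is not extensive, so I can run it alongside. I will book sequencing once deletion clearly depends on light.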